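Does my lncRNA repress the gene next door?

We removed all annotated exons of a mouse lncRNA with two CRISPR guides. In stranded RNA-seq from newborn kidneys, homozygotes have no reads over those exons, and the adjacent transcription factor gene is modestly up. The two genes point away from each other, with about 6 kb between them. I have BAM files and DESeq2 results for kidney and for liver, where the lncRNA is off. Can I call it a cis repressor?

Accepted answer: Not yet. Your deletion may have removed termination signals while sparing unannotated promoters. A short antisense RNA that used to end inside the deleted segment could now run into the divergent gene and be counted as its mRNA. Empty lncRNA exons cannot exclude this.

Start by plotting uniquely mapped kidney reads, one track per strand and genotype, through both flanking genes. Lower the vertical limit until faint intergenic signal shows. Find wild-type transcripts that start outside the deletion and end inside it. In the mutant, does their coverage reach background before the neighbor?

If it continues, test stranded counts between genotypes from the promoter to the first breakpoint, and from the second breakpoint to the neighbor. Divide reads by window kilobases and millions of mapped reads to judge whether the extension could supply the gain. Confirm continuity by de novo assembly and strand-specific RT-PCR. Liver should lack the extension if that promoter is silent there.

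How often this happens is unknown. If you find it, report an allele effect and leave repression unresolved.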